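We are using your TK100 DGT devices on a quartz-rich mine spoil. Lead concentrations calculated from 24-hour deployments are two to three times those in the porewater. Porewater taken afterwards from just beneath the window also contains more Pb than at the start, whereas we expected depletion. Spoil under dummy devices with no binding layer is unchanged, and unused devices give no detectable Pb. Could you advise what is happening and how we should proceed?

The most likely explanation is that the binding layer is acidifying the spoil and releasing Pb. TK100 contains an acidic extractant alongside its crown ether, so it gives up protons as it takes up cations, and quartz-rich spoil has little buffering. Residual acid from gel preparation would add to this. Your controls argue against contamination or an effect of simply covering the surface, and a passive sink should not raise porewater Pb.

To confirm it, measure pH directly beneath active and dummy devices after 24 hours, using a flat-tipped electrode or microelectrode. Run Chelex devices alongside, which should give concentrations at or below those in the porewater.

Soaking a spare device in a little dilute sodium nitrate, then in fresh portions, helps identify residual acid, which should soon wash out. A renewed pH drop in calcium nitrate points to ion exchange. For that, you could try preconditioning the gels in a clean sodium salt solution until the pH holds near that of the spoil, then recheck blanks, uptake and recovery. Shorter deployments may also help, but buffering the spoil would itself alter Pb solubility. Check any such remedy against Chelex, since a result below the porewater concentration can still be inflated.

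Please treat the existing concentrations as upper bounds, and do not apply a fixed correction, as the excess depends on the material. For labile Pb and resupply, use Chelex, which also serves for Pb isotopes after column separation. Keep TK100 if you need Sr. Your present Pb isotope ratios are probably usable, but check them against Chelex or undisturbed porewater, particularly if the spoil contains Pb from several sources.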